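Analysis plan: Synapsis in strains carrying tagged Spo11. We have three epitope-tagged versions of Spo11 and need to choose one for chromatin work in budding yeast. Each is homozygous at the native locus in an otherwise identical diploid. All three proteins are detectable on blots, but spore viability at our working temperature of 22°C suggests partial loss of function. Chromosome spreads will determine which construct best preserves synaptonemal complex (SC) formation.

All constructs will be compared in NDT80 cells passing freely through meiosis, with stages matched by Red1 staining. A harmful tag is effectively a hypomorphic allele. Extended ndt80 arrest can make SC almost universal in one severe hypomorph and leave another little changed, so it could favor the wrong construct. An arrested untagged control would not flag this. The size of the effect for these tags is unknown and would require a separate paired comparison.

Cultures will stay at 22°C. Pilot sampling, centered on 24 hours for our slow background, will set each strain's harvest at its peak of Red1 and SC. We will examine as many spreads as it takes to reach 100 Red1-positive nuclei per sample.

Zip1 patterns will be graded as none (at most one line), partial (at least two), or full (lines throughout). The primary outcome will be (partial + full) / Red1-positive nuclei, and the secondary outcome will be full / (partial + full). We will accept a ranking that persists at flanking times and roughly matches physically measured crossovers in unarrested cultures.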